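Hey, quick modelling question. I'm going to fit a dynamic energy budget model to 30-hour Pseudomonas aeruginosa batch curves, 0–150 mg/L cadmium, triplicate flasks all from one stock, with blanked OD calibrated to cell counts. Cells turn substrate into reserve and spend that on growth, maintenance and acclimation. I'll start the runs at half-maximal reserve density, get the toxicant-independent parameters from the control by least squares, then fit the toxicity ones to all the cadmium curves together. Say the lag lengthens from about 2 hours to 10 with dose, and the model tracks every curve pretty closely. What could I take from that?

Let's follow the substrate into reserve, then out to growth, maintenance and acclimation. We've guessed the starting reserve, so could that make or break the fit? It affects early growth, but reserve relaxes towards a level set by the substrate, typically within roughly a generation or two. Every flask also comes from one stock, so the error is shared, and the control fit absorbs much of it. It might shift the baseline lag by an hour or so, but it can't supply eight extra hours that track dose. Refitting from quarter and three-quarter reserve will show which parameters move.

Next we follow the biomass into OD. Cadmium could alter cell size or scattering, but a modest calibration error shifts an exponential curve by only a fraction of a doubling time, again far short of eight hours.

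So we can take it that cadmium lengthens the lag with dose, and that one shared parameter set describes growth across 0–150 mg/L added cadmium in this medium. That is real support for the model, and consistent with an acclimation cost delaying growth. Since we haven't measured reserve or acclimation, their fitted values remain model-based estimates, conditional on the starting reserve.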